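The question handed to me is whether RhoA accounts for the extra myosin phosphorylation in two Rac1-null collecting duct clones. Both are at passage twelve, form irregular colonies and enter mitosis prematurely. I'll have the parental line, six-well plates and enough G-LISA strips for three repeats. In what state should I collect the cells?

One of these phenotypes is tied to a narrow window, but my assay merges everything in the well. A strong local change looks faint once unaffected material is included. I remember that DLC1 can shut down Rho activation at the underside of an endothelial cell while the whole cell's total stays undiminished.

My compartment is a period of time. Premitotic cells stand in for that membrane, and the rest of the cycle would drag the mutant-to-parent ratio toward one, falsely clearing RhoA. Starving the cultures would only deplete the cells I need.

Rac1 loss in this system raises RhoA activity in G2, so I'll collect synchronized fractions beside the asynchronous ones. G2 wells get about 9 µM RO-3306 for 16–20 hours. G1/S wells get 2 mM thymidine for 16–18 hours, an 8–9 hour release and a second block. I'll lyse while they are still arrested, then blot matched lysates for cyclins E and B1, total RhoA and phospho-myosin.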